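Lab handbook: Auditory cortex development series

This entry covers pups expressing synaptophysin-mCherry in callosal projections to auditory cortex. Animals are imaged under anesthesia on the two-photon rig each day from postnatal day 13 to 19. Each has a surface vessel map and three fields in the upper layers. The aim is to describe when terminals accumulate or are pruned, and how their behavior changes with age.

1. **Never calculate turnover by linking puncta between days.** At these ages they shift, split and merge in minutes, and mobile ones may cover tens of micrometers an hour. Each relocation can add a false elimination and a false formation, probably most often in the youngest pups.

2. **Do not attempt a repair by size or distance.** Large puncta are also mobile, and generous matching radii confuse neighbors.

3. **Count the same volume daily.** Internal rearrangement leaves the total intact. Navigate by vessel shadows and lock the 3D detection settings, beginning with diameters of 0.5–5 µm.

4. **Reject sessions with bone encroachment or a shift in mean punctum brightness.** Changed visibility imitates changed abundance.

5. **Calculate net change.** Use D = count/volume and 100 × (D₂ − D₁)/D₁, averaging over three days if noisy. Label it "net," since balanced gains and losses are invisible.

6. **Graph fields individually before pooling.** Averages can bury growth and pruning phases. Include animal in the model, because its fields are not independent.

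7. **Record movies at every age.** Stacks taken 30 seconds apart for up to 30 minutes let you follow individuals in 3D.

8. **Set a movement threshold.** Begin at 0.1 µm/s and verify that it exceeds stationary jitter, or noise will count as travel.

9. **Summarize mobility by size.** Fit a Gaussian mixture to diameters to define small and large. Report moving fractions over one fixed window, since longer watching catches more movers. For movers, add speed, and divide both path length and net displacement by movie duration.

10. **Tally splits and merges separately.** Express each as 100 × events/(puncta × minutes), because they can cancel overall.

11. **State the limits.** Without a postsynaptic marker, puncta may be cargo or unpartnered terminals. Hourly travel is extrapolated from sparse evidence and the daily overcount is unmeasured, so check distances in your own recordings.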